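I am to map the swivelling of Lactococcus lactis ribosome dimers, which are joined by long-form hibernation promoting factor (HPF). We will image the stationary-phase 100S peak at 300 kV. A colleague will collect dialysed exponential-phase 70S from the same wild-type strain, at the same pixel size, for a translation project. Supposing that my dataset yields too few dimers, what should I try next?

Before growing more cells, I notice that one sample is identified at separation but examined only after a wait. Components left together keep reacting, so the original form dwindles and later ones accumulate. Scraped intestinal lining can lose a transporter protein before blotting, probably because scraping mixes it with digestive enzymes.

Here the mixture could build something. Long HPF comes as a pair, so a ribosome carrying it has a spare binding domain, which probably captures a vacant ribosome after fractionation. If I trust the name on my colleague's tube, I may overlook particles already paid for.

Dialysed 70S material from this organism can show plentiful true dimers, even from growing cells, so I shouldn't regard it as a dimer-free control. I'll search those micrographs first, picking by hand if automated picks land off centre, and require a recurring 30S–30S contact. Then I'll classify dimers from both datasets together, keeping their source labels, and pool them if the sources mix across classes.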